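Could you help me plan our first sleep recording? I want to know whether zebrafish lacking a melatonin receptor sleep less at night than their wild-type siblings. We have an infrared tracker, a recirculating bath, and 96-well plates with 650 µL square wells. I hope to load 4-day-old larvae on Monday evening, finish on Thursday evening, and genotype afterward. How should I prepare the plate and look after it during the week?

Close the plate with optical adhesive film on Monday and leave it closed until Thursday. You might expect the fish to run short of oxygen, but experience at these ages shows no evident harm.

Open wells would need daily water. If a fraction f evaporates, salt concentration rises by a factor of 1/(1 − f), so a 15% loss would mean about 18% saltier medium. Refilling reverses that suddenly and disturbs the animals whose sleep you are measuring. Sealed larvae reportedly behave more robustly for longer, although the gain is unmeasured and salinity is only the likely reason.

1. Seal a pilot plate and count the wells that trap air. Plan enough extra larvae to cover that loss in each genotype.
2. On Monday evening, put one larva in each well and bring the embryo medium to about rim level.
3. Dry the rims. Lay clear qPCR film across from one edge, and press around every well.
4. List the wells containing bubbles for exclusion, since bubbles can interfere with tracking.
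5. Set the plate in the tracker with the bath at 28.5 °C. Adjust movement thresholds through the film until detections match the video in both light and darkness.
6. Monitor temperature and tracking with the box shut. Do not feed, add water, or change medium.
7. On Thursday, inspect the larvae and exclude any additional wells with bubbles or leaks before comparing genotypes.
8. Count inactivity lasting at least one continuous minute as sleep, and plot sleep and activity for every day and night.

Your wild types should remain clearly rhythmic and still swim vigorously on Thursday. If they do not, examine their health, the temperature, and the seal, then run sealed and refilled siblings together.

Pilot any move to older fish, longer runs, smaller wells, or another film. If you later add melatonin during a recording, keep all groups in open wells and replace the lost water daily.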